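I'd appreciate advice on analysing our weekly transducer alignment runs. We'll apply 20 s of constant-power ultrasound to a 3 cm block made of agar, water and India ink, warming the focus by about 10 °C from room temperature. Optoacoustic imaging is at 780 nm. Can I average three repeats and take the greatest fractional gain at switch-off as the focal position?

You are equating the strongest response with the strongest exposure, which can fail if exposure changes how light gets in. In brain ablation the focus can fade during heating, probably because coagulated protein scatters light away, and the maximum then moves outward. Labs differ on this, so it needs checking in tissue work.

Your block, though, has no protein to coagulate, and it stays far below agar's melting point. The ink is stable too. The light distribution therefore holds steady, and fractional gain follows the temperature rise.

Go ahead with the analysis. Let the block return to its starting temperature between repeats, normalise each switch-off frame to its own baseline, average the three maps, and log the position of the peak.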